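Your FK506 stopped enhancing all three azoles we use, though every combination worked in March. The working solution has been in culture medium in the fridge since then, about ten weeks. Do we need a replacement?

Probably not. FK506 degrades in aqueous medium and sticks to plastic, so the ten-week-old working solution is the likeliest cause. Discard it and make a fresh dilution from powder or frozen DMSO stock.

Repeat one azole combination under your March conditions, including each drug alone and a matched solvent control. If enhancement returns, you have your answer. If it doesn't, try a fresh culture from your frozen strain and check that the azole MIC, medium and reading time match March. Replace the FK506 only if that also fails, or if you have no powder or stock left.

From now on, keep single-use DMSO aliquots at −20°C and dilute into medium on the day.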